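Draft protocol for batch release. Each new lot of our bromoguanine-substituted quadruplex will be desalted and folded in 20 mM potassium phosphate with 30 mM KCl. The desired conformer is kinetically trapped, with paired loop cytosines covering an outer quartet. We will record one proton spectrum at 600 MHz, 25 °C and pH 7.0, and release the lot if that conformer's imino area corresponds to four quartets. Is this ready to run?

Not until we consider the counted protons that lie against a group able to gain and lose a charge. When a neighbour switches state over microseconds to milliseconds, nearby nuclei jump between frequencies, and their lines can spread until they merge with the baseline.

Here the neighbour is the cytosine cap, whose pKa is raised by pairing from the free value of about 4.2. In this fold, the quartet beneath it shows no imino signal from roughly pH 6.5 to 8.3, probably because the pairs alternate between protonated and neutral forms. A good lot would give 12 protons instead of 16 and be discarded as a three-quartet misfold.

A colder probe is no dependable fix, since the loops keep moving even below freezing. Base release on a pH series instead:

1. Fold an aliquot once, and do not reanneal it, which would alter the conformer mixture.
2. Record spectra at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4.
3. Confirm from resolved aromatic signals that conformer ratios stay constant.
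4. Where intensity is fullest, probably below pH 6, divide the conformer's total Hoogsteen imino area by four times its average one-proton area. Release lots that give four.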